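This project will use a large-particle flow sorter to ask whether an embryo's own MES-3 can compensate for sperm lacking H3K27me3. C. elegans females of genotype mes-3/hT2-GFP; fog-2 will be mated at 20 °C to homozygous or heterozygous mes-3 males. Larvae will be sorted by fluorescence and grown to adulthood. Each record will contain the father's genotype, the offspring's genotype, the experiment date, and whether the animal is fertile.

Interpretation will depend on an added reference cross, because the sterility reportedly requires fem-2(ts) as well as mes-3 heterozygosity in the mother. With fog-2 in its place, an insensitive assay could resemble compensation.

Reference parents will come from mes-3(bn35)/hT2-GFP; fem-2(b245ts). Mothers will be GFP-positive, verified non-selfing daughters of L4s shifted to 24 °C. Fathers, matings and offspring will stay at 15 °C.

For each offspring genotype, we will subtract the sterile fraction with heterozygous fathers from that with homozygous fathers, in at least three independent experiments. The reference passes if unmarked sperm leave most hermaphrodites of both genotypes sterile while controls remain largely fertile. If it fails, we will not interpret negative results.

If it passes and the fog-2 offspring are fertile, we will test the feminizing mutation and rearing temperature one at a time, with matched maternal temperature histories, since neither requirement is firmly established. Zygotic protection, expected to be modest, will be estimated by comparing offspring genotypes within the reference. All claims will specify maternal genotype and temperatures.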